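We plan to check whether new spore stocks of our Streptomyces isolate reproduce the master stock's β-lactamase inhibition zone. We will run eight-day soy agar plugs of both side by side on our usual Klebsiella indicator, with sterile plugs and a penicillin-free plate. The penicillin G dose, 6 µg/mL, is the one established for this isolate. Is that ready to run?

Relying on one dose makes me ask where it came from, because a setting borrowed from a strong responder can make a weaker one look inert. A biotin pulse that tags proteins in cell lines, for instance, can give no detectable tagging in primary T cells. Likewise, 6 µg/mL penicillin suits strong clavulanic acid producers and can miss weaker ones, so unknown isolates need 0, 6 and 60 µg/mL.

That error requires carrying a dose over to a different producer. Yours was established on the very isolate being tested, and its master stock is the benchmark. A new stock that gives no zone beside it has truly failed to match. Run the plan at 6 µg/mL and compare the diameters.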